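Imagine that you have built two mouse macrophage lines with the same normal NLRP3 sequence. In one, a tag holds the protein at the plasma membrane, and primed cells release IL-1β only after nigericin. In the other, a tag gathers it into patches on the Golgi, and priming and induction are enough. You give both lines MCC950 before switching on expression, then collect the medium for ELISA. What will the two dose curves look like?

These curves arise from how well MCC950 keeps the NACHT domain shut. Expect the first to fall and the second to barely move, probably because forced clustering loosens the shut state. Has the Golgi protein bypassed NACHT, then? To find out, confirm that MCC950 blocks the trigger-independent mutant R258W, then try oridonin and CY-09 at doses that spare trimerized pyrin domains, and disable the fusion's ATP binding. If those interventions cut secretion, NACHT is still doing the work. Always check, because this picture rests on drug responses in a few engineered mouse lines.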